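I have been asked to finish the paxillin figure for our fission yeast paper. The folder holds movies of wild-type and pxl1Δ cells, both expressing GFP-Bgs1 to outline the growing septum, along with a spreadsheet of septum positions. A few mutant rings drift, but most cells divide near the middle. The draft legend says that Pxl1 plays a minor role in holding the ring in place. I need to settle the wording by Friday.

I should drop "minor" and measure the effect in strains with untagged Bgs1. GFP-Bgs1 partially suppresses the sliding and septation defects of pxl1Δ. Having it in both strains cancels nothing, because wild-type septa are already centered and only the mutant improves. I will stain both genotypes, with and without the tag, with Calcofluor White and report the untagged difference. Evidence for the rescue rests on one construct, so this also checks ours. If Friday comes first, I will write: "Pxl1 contributes to ring positioning, and the effect measured in this GFP-Bgs1 background is probably an underestimate."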